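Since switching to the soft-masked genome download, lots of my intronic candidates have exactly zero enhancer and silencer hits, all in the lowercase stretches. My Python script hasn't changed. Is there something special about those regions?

It's almost certainly a case-sensitivity problem. Soft-masking writes repeats and low-complexity sequence in lowercase, and Python's string matching, dictionary lookups and regular expressions are case-sensitive by default. Your uppercase motifs therefore never match those stretches, and you get zero hits without an error.

Convert the sequence as you load it with seq = seq.upper(), or str(record.seq).upper() in Biopython, and do the same to the motif lists. Do this before reverse complementing, since a homemade complement function may mishandle lowercase letters too. To confirm, rescore one of the zero-hit candidates in uppercase. The hits should return and match your old results, provided the assembly is the same and the previous download was unmasked. If it still scores zero, print the exact string being scanned and check whether an earlier step drops lowercase letters or replaces them with Ns.

Rerun the whole set afterwards, because partly masked candidates will have been undercounted less obviously. Any GC calculations, splice-site scores or background frequencies from the same file also need checking, and thresholds or models fitted since the switch should be redone. Introns contain far more repeats than exons do, so this bug could make a classifier look better than it is.

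The regions themselves are mostly transposable elements and simple repeats, and they can contain working enhancers and silencers. In primates, for example, antisense Alu elements are a well-known source of new exons. It's worth keeping that information by recording each candidate's lowercase fraction before converting it. You can then compare results with and without repeat-rich candidates, or exclude them deliberately, say above 50% masked. If you need to know the repeat family, intersect your coordinates with the RepeatMasker annotation.

There's no need to download the genome again. Just add a small test that the uppercase and lowercase versions of a sequence give identical scores, so the problem can't quietly return.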